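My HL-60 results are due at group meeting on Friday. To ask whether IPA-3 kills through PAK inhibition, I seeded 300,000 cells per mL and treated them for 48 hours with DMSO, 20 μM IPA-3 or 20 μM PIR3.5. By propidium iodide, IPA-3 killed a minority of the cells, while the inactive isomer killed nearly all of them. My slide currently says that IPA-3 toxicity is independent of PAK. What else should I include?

Change that conclusion, because the mechanism is still open. PIR3.5 can be unusually toxic to HL-60 for unknown reasons, so it cannot represent IPA-3's side effects there. Evidence for this is limited, so confirm it with both compounds at 5, 10 and 20 μM against DMSO, keeping your density and timing. Show the isomer's toxicity without subtracting it. Then try an unrelated PAK inhibitor and genetic depletion, attributing death to PAK only if comparable loss of phospho-PAK reproduces it. Retest the isomer in any line you add.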